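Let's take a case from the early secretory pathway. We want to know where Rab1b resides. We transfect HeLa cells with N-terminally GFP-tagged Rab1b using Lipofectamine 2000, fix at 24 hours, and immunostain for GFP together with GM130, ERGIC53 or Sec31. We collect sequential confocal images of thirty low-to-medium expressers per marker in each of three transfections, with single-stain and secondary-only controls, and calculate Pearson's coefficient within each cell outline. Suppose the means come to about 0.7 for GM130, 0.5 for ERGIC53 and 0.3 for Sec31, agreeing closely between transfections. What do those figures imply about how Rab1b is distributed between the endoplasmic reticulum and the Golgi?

The position of the tag is the first thing we notice, because we are imaging a fusion protein and want to draw conclusions about native Rab1b. Rabs attach to membranes through geranylgeranyl groups on their C-terminal cysteines. For GFP to mislead us, it would have to disrupt that modification or the interactions that recruit Rab1b to the right membrane. At the N-terminus it leaves the cysteines free, and Rabs generally tolerate it well. A fusion that failed to attach would also be diffuse, with little reason to favour GM130 so clearly. Since choosing low-to-medium expressers further limits saturation of the targeting machinery, we can reasonably take the fusion as a guide to the native protein.

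We can then read the markers in pathway order. Sec31 labels COPII coats at ER exit sites, and 0.3 indicates modest overlap there. ERGIC53 mainly labels the intermediate compartment, where 0.5 indicates a more substantial association. GM130 labels the cis-Golgi, and 0.7 makes this the closest match. Sequential imaging and the staining controls guard against bleed-through and nonspecific secondary binding, while agreement across three transfections shows that the ranking is reproducible.

These coefficients describe how closely two intensity patterns vary together, so 0.7 does not mean that 70% of Rab1b is in the Golgi. Likewise, the Sec31 value speaks to exit sites specifically, which make up only a small part of the ER network.

We conclude that Rab1b is concentrated towards the Golgi end of the early secretory pathway, most prominently at the cis-Golgi, with an appreciable pool in the intermediate compartment and a weaker association with ER exit sites. That distribution fits its role in recruiting tethering and coat machinery for traffic between the ER and the Golgi.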